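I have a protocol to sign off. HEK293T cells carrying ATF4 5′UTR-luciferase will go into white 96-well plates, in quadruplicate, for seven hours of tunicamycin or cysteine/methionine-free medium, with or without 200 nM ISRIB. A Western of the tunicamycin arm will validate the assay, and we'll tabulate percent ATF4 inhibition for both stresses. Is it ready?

I see two conditions, with the shortcut checked in only one. Agreement needn't travel, since another condition may shrink the shortcut's range or affect the target by routes it can't register.

Starvation is my unchecked arm, and its weak luciferase induction probably helps to hide a residual response. Our table would show two complete blocks where there is only one.

Without cysteine and methionine, ISRIB can bring the reporter to baseline while endogenous ATF4 falls only partway, so I'm amending the protocol. Starved and fed cells, with and without ISRIB, get blotted too, at the same hour as the plate reading. Tunicamycin stays as the full-block reference. We'll inspect fold induction before converting anything to percentages, give reporter and blot their own columns, and take every statement about ATF4 protein from the blot.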